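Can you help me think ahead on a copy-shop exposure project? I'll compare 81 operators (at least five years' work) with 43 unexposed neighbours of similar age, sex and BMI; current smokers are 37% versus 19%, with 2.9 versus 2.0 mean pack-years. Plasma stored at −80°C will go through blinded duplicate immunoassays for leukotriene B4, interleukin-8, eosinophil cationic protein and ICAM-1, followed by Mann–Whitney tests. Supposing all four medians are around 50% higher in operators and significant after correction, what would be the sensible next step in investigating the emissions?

The difference that catches my eye is smoking, which can raise inflammatory markers and will not cancel between these groups. But the excess is only 18 percentage points. Even if smoking doubled a marker, the group means would differ by roughly 1.37 divided by 1.19, or 15%. Medians need not behave identically, but a doubling is generous for such light exposure, and the groups differ by less than one pack-year. I can't plausibly get 50% across four markers from that, and a comparison restricted to non-smokers would check it cheaply.

I also wonder whether the blood is treated alike before freezing, since leukocytes can release leukotriene B4, interleukin-8 and eosinophil cationic protein while a tube waits. That would require systematically different handling between groups, which nothing here suggests. Soluble ICAM-1 is also fairly insensitive to such delays, so its matching rise argues against that explanation. A shared calibration error should largely cancel with blinded samples spread across plates.

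I would read the result as a credible association between copy-shop work and systemic inflammation, and move on to characterising the exposure. I would measure breathing-zone ultrafine particles, PM2.5, ozone and volatile organics across shifts, against idle-machine, outdoor and neighbours' levels, and analyse the particles' composition. Then I would test whether the markers track individual exposure, adjusting for smoking. That would identify which emissions merit testing on airway cells or reducing through ventilation.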